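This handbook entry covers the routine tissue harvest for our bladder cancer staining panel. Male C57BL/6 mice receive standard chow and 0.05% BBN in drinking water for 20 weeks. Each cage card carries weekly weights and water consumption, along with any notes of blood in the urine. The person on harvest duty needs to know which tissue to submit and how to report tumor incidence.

BBN tumors arise when metabolites in urine damage the urothelium. In chow-fed BALB/c females, cancer mainly strikes the renal pelvis or ureter, so bladder sections miss the likeliest cause of early death. Our mice are C57BL/6 males, so the ordinary bladder harvest applies.

1. Keep the week 20 endpoint, since bladder tumors take months, but euthanize sooner at humane limits.
2. Fix and section each bladder, since tumors are expected there.
3. Divide cancer-positive mice by mice examined, listing unexamined deaths separately so that readers can see what is missing.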